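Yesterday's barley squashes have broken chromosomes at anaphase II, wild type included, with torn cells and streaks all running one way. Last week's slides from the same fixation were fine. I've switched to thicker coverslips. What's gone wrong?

The coverslip is almost certainly sliding sideways as you squash. Streaks running one way mean shear, and damage in the wild type, from a fixation that worked last week, points to slide making. The thicker coverslips are the likely trigger, since they flex less and encourage you to press harder. Go back to the old ones, usually No. 1 or 1.5.

Tease the meiocytes out into a small drop of stain or 45% acetic acid, and remove the anther walls so the coverslip lies flat. Too much liquid lets it skate, so start with about 10 microlitres for an 18 mm square and blot any excess. Pin one corner through folded filter paper, tap gently with a needle handle, then press straight down with your thumb on a flat bench, without rocking. Anaphase II cells need little pressure, so check under phase contrast and press again only if necessary.

To confirm it, split the three anthers of one wild-type floret, which will be at nearly the same stage. Squash one under an old coverslip, one under a new one, and let the third flatten under a new coverslip with only light tapping. If only the pressed thick one tears, you have your answer.

If both pressed slides tear, look at your pressure and softening. Tough material that resists spreading needs a few more minutes in acetic acid and gentle warming without boiling, while cells that fall apart at a touch need less acid, heat or enzyme. If they look fine until you remove the coverslip, freeze the slide thoroughly on dry ice or in liquid nitrogen and flick it off with a blade in one movement. Should you be stuck with the thick coverslips, enzyme digestion and acetic acid spreading avoids squashing altogether.

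Don't score breakage on any of yesterday's slides, including cells that look intact. Remake them from the same fixation once the wild type comes out clean.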